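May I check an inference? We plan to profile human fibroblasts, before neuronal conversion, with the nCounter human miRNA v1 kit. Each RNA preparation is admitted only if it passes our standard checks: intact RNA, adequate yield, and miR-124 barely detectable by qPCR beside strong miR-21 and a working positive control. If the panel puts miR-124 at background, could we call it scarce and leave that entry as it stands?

Degradation might be the first objection, but your integrity check answers it. The subtler issue is reading absence from one detection method, which may simply be poor at that sequence. In reptile blood, for instance, primers can favour a related parasite and leave Hepatozoon unreported. This kit can likewise show no miR-124 in induced neurons that are full of it, distorting all the other shares.

For that to matter, there must be plentiful miR-124 to miss. Your admission test establishes that there is very little, on the same RNA and by a method with different recognition steps.

So you can call it scarce, citing the qPCR. Adding so small an amount would barely move the total. Leave the entry alone, normalise to the positive controls, and analyse the table normally.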